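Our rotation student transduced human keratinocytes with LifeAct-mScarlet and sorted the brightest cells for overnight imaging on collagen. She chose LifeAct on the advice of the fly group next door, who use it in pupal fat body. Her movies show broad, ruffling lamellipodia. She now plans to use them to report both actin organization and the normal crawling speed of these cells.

The neighbours' advice is right for their system. With Lsp2-Gal4 in pupal fat body, LifeAct-GFP has no significant influence on speed, while Utrophin-GFP and GMA-GFP do. However, she has changed species, fluorophore and expression system, and has selected for high expression. Good lamellipodia cannot settle the matter. GMA-GFP disturbs fat body speed without Utrophin-GFP's visible defects, even though it has been used in those very cells.

Before calling the speed normal, she needs keratinocytes carrying a green nuclear marker, with and without LifeAct, transduced and sorted alike. She should record them side by side on the same collagen at one frame interval, track nuclei, and fix tracking errors. Each cell's speed is the distance along its path divided by time, averaged per independent culture.

She can then report (LifeAct speed / control speed) − 1, with a confidence interval based on cultures. She should keep the line only if this interval fits within a tolerance chosen beforehand and confocal sequences show normal actin dynamics. If it fails, dimmer cells are worth testing next.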